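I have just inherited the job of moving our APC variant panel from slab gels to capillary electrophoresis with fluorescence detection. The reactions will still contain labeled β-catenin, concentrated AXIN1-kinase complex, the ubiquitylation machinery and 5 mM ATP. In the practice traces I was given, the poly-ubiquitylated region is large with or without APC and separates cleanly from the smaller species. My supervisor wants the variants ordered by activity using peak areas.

A quick ranking would call partly active variants dead, because AXIN1's kinases leave APC little to add. Changing detectors cannot fix that. I need GSK3 partly inhibited in every comparison reaction, which lowers the no-APC signal disproportionately. I will try 5 µM CHIR-99021 before ATP and quench at 30 minutes, hoping for about sixfold wild-type stimulation. That dose is only a starting estimate, so I will titrate around it first. Then I will divide poly-ubiquitylated area by total area, subtract the no-APC fraction, and scale to wild type's increase.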